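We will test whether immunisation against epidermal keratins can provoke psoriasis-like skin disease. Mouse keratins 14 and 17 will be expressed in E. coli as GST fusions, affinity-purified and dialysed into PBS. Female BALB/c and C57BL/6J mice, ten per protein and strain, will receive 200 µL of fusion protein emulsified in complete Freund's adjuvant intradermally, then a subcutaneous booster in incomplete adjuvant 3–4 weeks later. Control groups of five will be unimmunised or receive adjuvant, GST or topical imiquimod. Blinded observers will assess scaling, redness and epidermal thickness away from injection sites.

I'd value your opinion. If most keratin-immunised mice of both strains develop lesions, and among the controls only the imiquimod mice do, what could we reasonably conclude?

Mice are normally tolerant of their own keratins. Complete Freund's adjuvant supplies strong innate stimulation, and a foreign partner such as GST can supply T-cell help, so this regimen can plausibly activate self-reactive lymphocytes that the booster then expands. Imiquimod produces psoriasis-like inflammation through innate activation and the IL-23/IL-17 pathway, and so shows that your observers can detect the phenotype.

The main alternative to consider is inflammation caused by the adjuvant or by bacterial material, such as endotoxin, carried over with the proteins. To explain your result, that material would have to produce scaling and thickening at distant sites in the keratin groups alone. Complete adjuvant already delivers a large microbial stimulus, and GST prepared and given in the same way carries broadly similar contaminants. If both those groups stay clear, nonspecific inflammation is an unlikely explanation. Scoring away from the injection sites also excludes local adjuvant reactions.

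Five mice per control group is modest, but adequate for a contrast this large. For illustration, seven affected mice out of ten against none of five gives a p value of about 0.03 by Fisher's exact test. Agreement across the negative control groups and two strains, with blinded assessment, adds considerable weight.

You could reasonably conclude that immunisation with these keratin fusions in adjuvant provokes skin disease with psoriasis-like scaling, redness and epidermal thickening in female mice, that the effect depends on the keratin portion, and that it is not confined to one genetic background. Report the incidence separately for keratins 14 and 17. An autoimmune response to keratin would be the most likely mechanism, with T-cell or serum transfer the natural next step for identifying the effector. Whether keratin autoimmunity initiates human psoriasis is a separate question, but the one you set out to test would be answered in the affirmative.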